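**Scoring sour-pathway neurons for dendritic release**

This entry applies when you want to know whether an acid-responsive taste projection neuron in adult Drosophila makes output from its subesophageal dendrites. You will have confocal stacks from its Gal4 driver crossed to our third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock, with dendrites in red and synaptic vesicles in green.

The usual first move is scoring red-green overlap. However, this stock gives adult subesophageal green with different taste projection drivers, whether dendrites or terminals occupy the region.

1. Process several Gal4-free brains alongside, matching reporter copies and settings, because the green possibly needs no driver.
2. Keep only signal clearly above their local range, to exclude background.
3. Try third-color membrane labeling, to place remaining spots on your branches in single sections.
4. Test those branches with tagged Bruchpilot-short and its own driverless control, to mark release sites independently.

Score output only when steps 3 and 4 both support it.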